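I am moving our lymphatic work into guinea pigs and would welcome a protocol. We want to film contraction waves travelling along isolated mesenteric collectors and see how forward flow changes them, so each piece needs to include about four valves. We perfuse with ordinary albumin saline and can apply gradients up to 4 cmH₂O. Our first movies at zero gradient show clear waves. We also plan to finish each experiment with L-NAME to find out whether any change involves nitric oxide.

In rat mesentery, healthy segments with three or four valves rarely show flow inhibition at these gradients, although most two-valve segments do. Extra length adds resistance and probably leaves too little shear to release much nitric oxide. The evidence is thin, shear was not measured, and guinea pigs may differ, so treat the following as a pilot.

1. Prepare three sets: two-valve segments in plain 0.5% albumin saline, long segments in the same solution, and long segments with 1 mM L-arginine added. Fill the tubing and pipettes as well as the lumen. In rats, this precursor makes most long segments lose both frequency and amplitude under flow.
2. Choose resistance-matched pipettes with tips around 100 µm in outer diameter. Let vessels settle for 45–60 minutes at 37°C and 3 cmH₂O, and superfuse without albumin while filming.
3. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes each.
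4. Go back to 3/3 for up to ten minutes, and keep only vessels that recover at least 75% of their starting amplitude.
5. Drop the closing L-NAME treatment for supplemented vessels. Arginine competes with the blocker, so persistent inhibition would not show independence from nitric oxide. Do not escalate to 1 mM L-NAME, which progressively weakens pumping even without flow.
6. Test native dependence in the unsupplemented two-valve set, before and after 20–30 minutes of 100 µM L-NAME in the bath. Blocking a long segment that never responded tells you little.
7. If a vessel ignores flow, apply 1–10 µM acetylcholine without L-NAME present. Rat vessels slow by about 30%. If acetylcholine works and a short segment responds to flow, suspect inadequate shear before damage.

Should only the supplemented long segments respond among your long preparations, map waves in those and describe the effect as enhanced. Wider pipettes or larger gradients might let you omit arginine, so try them too.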